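A hasty observer would take a malaria parasite glowing with QUMA-1 to be rich in four-stranded RNA, since that is what the dye shows in human cells. Yet much of the glow in fixed parasites comes from DNA, as digesting DNA and RNA on separate slides reveals.

Similarly, a drug-induced genetic label for the skin's touch-sensing Merkel cells can mark mostly other cells in the mouse mouth. More inducing drug is unlikely to improve its specificity, whereas a different genetic driver, verified by keratin staining, does. Each tool acquires extra targets on unfamiliar ground.

**Practice problem**

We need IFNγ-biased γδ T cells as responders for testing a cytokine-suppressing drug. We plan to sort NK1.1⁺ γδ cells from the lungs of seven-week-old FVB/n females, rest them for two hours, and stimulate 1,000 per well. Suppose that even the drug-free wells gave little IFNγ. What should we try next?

The responders are named by a single tag carried over from elsewhere. If it selects a different population here, a weak response may just be normal behaviour for the cells collected.

- **The tool** is NK1.1, like the dye or driver.
- **Its home ground** is C57BL/6J, like human cells or skin.
- **The extra target** is the lung Vγ6⁺ subset, like DNA or non-Merkel cells.
- **The tempting fix** is stronger stimulation, which, like more inducer, leaves the selection problem unsolved.

The wells would probably hold mostly IL-17-biased cells, and we might abandon a sound assay.

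**Next step**

Change the sort. For reasons still unexplained, NK1.1 favours CD27⁺, IFNγ-biased cells in C57BL/6J but CD27⁻, IL-17-biased cells in FVB/n. Collect CD27⁺ γδ cells irrespective of NK1.1, keeping CD27⁻ cells for comparison. Give aliquots of each three hours with PMA, ionomycin and brefeldin A, then stain for both cytokines. The CD27⁺ fraction should be richer in IFNγ producers, and if so, use it for the drug test.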